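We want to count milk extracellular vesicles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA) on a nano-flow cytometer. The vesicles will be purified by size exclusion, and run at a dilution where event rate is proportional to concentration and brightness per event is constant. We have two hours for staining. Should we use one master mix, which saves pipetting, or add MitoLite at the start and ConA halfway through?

Most people would worry about two vesicles crossing the laser as one false double positive, but your choice of dilution deals with that. What separates your options is whether the labels must work on the same particle at the same moment. Distinct targets don't guarantee independence at that scale, since a bound label may screen its neighbour's site or quench its emission.

In nanoparticle tracking, vesicles given ConA and MitoLite together can lose almost all MitoLite signal, for reasons not yet established. The evidence is narrow, and for milk vesicles on a cytometer this is only a suspicion. Still, a different detector wouldn't undo something that happens in the staining tube, and the master mix could make a real double-positive population look absent.

I would take your second option and verify it. Titrate each dye alone on your cytometer, avoiding saturation and events in dye-only blanks. Start with 1 µL of MitoLite in 10 µL of vesicles at about 1 × 10¹⁰ particles/mL, dark and at room temperature. Halfway is a fair guess for adding 1 µL of ConA, with no wash.

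Divide one preparation among no stain, each single stain, the mix and the staggered addition, keeping concentrations and exposures as alike as possible. For each channel, divide the positive fraction with both dyes by that with one. A ratio near one would show that little is being lost. If the staggered tubes fall short by more than replicates vary, delay the ConA further or reduce it.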